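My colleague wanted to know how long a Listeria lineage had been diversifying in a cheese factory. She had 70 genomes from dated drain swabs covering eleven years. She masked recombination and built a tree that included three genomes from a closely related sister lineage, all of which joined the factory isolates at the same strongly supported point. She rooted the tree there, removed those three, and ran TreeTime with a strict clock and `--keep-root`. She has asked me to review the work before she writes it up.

Her approach is sound. TreeTime runs into trouble when it has to choose an unknown root by root-to-tip regression, which neglects shared ancestry and can leave branches with durations that do not suit their substitutions. In that case I would ask for BactDating, treedater or LSD with root search. Here a reliable outgroup supplied the root, and `--keep-root` preserved it. Given the right root, TreeTime passes diagnostics about as often as those programs do, so she has no reason to switch.

She can finish in the ordinary way.

1. She should plot distance from the existing root against swab date to look at temporal signal. A high R² would not by itself validate the clock.

2. She should keep her TreeTime fit and record the rate and ancestral dates with their uncertainty.

3. For a posterior predictive check in DiagnoDating, she should simulate substitutions along the dated tree. The statistics to compare with the real tree are the mean, variance and maximum branch length and the fraction of total length on internal branches, with false discovery rate correction.

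4. Residuals need posterior trees, since those from a single best estimate are underdispersed. She can approximate a posterior by multiplying her durations by the rate and running BactDating briefly under a continuous strict clock, with the clock and coalescent rates fixed. For a branch carrying l substitutions, she draws u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. She then tests qnorm(u) against N(0,1) by Anderson-Darling and reports the median p-value over trees.

5. If either check fails, she should examine the most extreme branches and consider uneven rates, missed recombination, population structure or too little temporal signal.

If both pass, she can report the TreeTime dates as estimates from a model with no detected misfit.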